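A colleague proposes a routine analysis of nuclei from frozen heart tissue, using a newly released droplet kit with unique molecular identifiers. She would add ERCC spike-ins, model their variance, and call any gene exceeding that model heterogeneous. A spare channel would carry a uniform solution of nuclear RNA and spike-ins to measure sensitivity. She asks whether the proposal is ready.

Her noise model rests entirely on spike-ins. In some earlier droplet solution controls, these are noisier than genes, which show roughly Poisson counting noise given droplet totals. If that carries over, she would miss heterogeneous genes. Experience differs across labs, so the spare channel should decide.

With endogenous totals N_i and feature counts k_i over n droplets, she should compute M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1), comparing similarly abundant genes and spike-ins. Genes well above V/M = 1 need their own fit. If only spike-ins are, she should drop them and adopt V = M.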